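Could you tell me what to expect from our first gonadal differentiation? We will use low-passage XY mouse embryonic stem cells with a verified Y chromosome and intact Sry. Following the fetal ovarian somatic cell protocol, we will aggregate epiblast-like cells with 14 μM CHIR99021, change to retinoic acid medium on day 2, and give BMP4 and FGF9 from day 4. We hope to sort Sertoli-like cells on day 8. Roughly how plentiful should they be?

The usual fear is that the line has lost its Y, but your verification covers that.

I would look instead at a signal that has two jobs. When the cue that produces a precursor also favours one of its later fates, changing the medium may not return the cells to neutral. They can reach the decision already leaning one way, whatever their genotype.

Your early cue is CHIR99021, which induces Nr5a1 by activating WNT, a pathway that also promotes ovarian development. Its effect may persist, although that explanation is unproven. The outcome is clear enough: expect Nr5a1-positive cells with high Foxl2, little Amh and almost no Nr5a1-high, Sox9-high population. You could easily discard a good line as incapable of making Sertoli cells.

Keep the CHIR99021, since you need the precursors, and inhibit WNT afterwards. On day 4, change to 20 μM IWR1 with 20 ng/mL BMP4 and 2 ng/mL FGF9. Use 10% KnockOut Serum Replacement if you can, as it is reportedly better than 15%. Leave the BMP4 in despite its pro-ovarian role in embryos, because functional Sertoli-like cells form in its presence. Around day 8, sort the Nr5a1-high, Sox9-high, PDGFRα-negative cells. Beside an untreated control, the Nr5a1-positive cells from IWR1 wells should show more Amh and less Foxl2.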